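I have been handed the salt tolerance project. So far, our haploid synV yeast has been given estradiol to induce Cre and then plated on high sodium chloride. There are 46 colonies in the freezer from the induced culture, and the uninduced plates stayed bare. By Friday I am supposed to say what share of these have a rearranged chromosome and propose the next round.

Most people would start by pointing to the bare plates and writing "all of them." But those plates cannot show me background within the induced culture, where cells escaping recombination have an advantage. Over half might be unrearranged, though evidence is sparse, so I need my own number. I'll test random isolates by PCR across loxPsym sites (positive fraction p), sequence some negatives (rearranged fraction q), and report p + (1 − p)q. Next round, I'll add a cassette that Cre flips heritably to Leu+, select on salt without leucine, and genotype again.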